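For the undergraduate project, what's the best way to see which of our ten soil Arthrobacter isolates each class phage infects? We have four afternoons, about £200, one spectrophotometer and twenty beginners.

Use spot tests on soft agar lawns, confirmed by dilution. Ten pairs can each take one isolate.

1. On afternoon one, practise overlays and start broth cultures, keeping backups yourself.
2. On the second, mix 200 µl of culture with 3 ml of 0.4% agar at 50 °C, containing 2 mM calcium chloride. Once set, spot 5 µl of each phage and buffer on duplicate gridded plates. Dry, then incubate at 25 to 30 °C for two days.
3. On the third, score clearing and spot tenfold dilutions of positives, alongside each phage's original host.
4. On the fourth, count plaques and compare titres.

Only individual plaques confirm infection, since concentrated lysate can clear lawns without multiplying. About 150 homemade plates should fit the budget. Use the spectrophotometer just to match culture densities.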